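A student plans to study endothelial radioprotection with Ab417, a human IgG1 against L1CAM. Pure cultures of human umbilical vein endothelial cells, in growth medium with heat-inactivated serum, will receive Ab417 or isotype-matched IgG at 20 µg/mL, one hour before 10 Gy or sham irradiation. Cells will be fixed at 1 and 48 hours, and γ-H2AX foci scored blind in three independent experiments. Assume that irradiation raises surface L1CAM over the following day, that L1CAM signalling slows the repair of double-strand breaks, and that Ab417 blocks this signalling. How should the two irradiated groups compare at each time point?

Let's draw the timeline first. Both irradiated groups receive 10 Gy, so they start with the same number of breaks, roughly 300 to 400 per cell. At one hour, L1CAM has barely begun to rise, and the antibody has little extra signalling to block. Over the next day it rises and slows repair in the isotype group, while Ab417 removes that brake. At 20 µg/mL we have about 130 nM antibody, which should be ample if we leave it in the medium.

Now we ask what this antibody format brings with it. Human IgG1 is often chosen against tumour cells because it recruits natural killer cells and complement. Could it kill our coated endothelial cells and leave a misleading set of survivors? That requires effectors, and we have none: a pure culture contains no natural killer cells, and heat inactivation disables complement. This could matter in an animal, but it won't here.

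Next we look at the readout. Focus counting works best in flat nuclei with well-separated spots, typically after low doses. Our cells have suitably flat nuclei, but one hour after 10 Gy the foci will overlap, so we could miss a small early difference. We don't predict much of one anyway. By 48 hours most breaks are repaired and the remaining foci should be countable. Replication-associated foci could add background, but this dose largely arrests the cells, and we can score pan-stained dying nuclei separately.

So at one hour we expect similarly heavy γ-H2AX staining in both irradiated groups, near the counting ceiling. At 48 hours both should have fallen substantially, with fewer residual foci in the Ab417 group than in the isotype group, though probably still more than in the shams. That pattern would reflect better repair of the same initial damage.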